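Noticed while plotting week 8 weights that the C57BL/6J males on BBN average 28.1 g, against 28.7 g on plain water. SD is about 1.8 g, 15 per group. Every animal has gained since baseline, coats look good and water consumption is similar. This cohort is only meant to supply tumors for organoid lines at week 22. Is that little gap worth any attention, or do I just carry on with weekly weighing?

Carry on with weekly weighing. A gap of 0.6 g is about 2% of body weight and slightly smaller than the standard error of the difference, roughly 0.66 g, so it is well within chance. With every mouse gaining and drinking normally, there is nothing to adjust.

For the run to week 22, I would keep the routine simple.

1. Compare each mouse with its own peak weight, since group means hide individual decline. A 10% loss is a sensible trigger for daily checks, with euthanasia at your protocol's limit, commonly 15 to 20%.
2. From about week 14, weigh twice weekly and score body condition, because a tumor or retained urine can mask wasting.
3. At the same handling, look for bloody urine and gently palpate the bladder. Straining, a persistently full bladder or hunching needs veterinary attention that day, as males can obstruct.
4. Have your organoid medium and matrix ready by about week 16, so that a mouse reaching an early endpoint can still supply fresh tissue.

At harvest, fix a piece of each tumor for H&E. BBN lesions vary between animals, and you will want to know what each line came from.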